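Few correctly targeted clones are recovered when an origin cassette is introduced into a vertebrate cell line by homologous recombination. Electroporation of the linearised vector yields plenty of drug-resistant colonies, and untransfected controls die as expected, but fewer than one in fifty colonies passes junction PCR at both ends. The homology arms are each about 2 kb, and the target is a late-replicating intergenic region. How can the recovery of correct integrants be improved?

The most effective fix is to cut the target with Cas9 while supplying the donor. Targeting at 1 to 2% or less is normal for most vertebrate lines without a break, and your selection is clearly working, so random integration is simply winning.

Test two or three guides cutting close to the insertion point, ideally within 10 to 20 bp, since compact chromatin can hinder some. Deliver the best as a ribonucleoprotein with circular donor, which integrates randomly less often, and make sure the donor lacks an intact guide site. Your 2 kb arms are ample. Start selection after about 48 hours.

If recovery stays poor, consider these in order:

- Random integrants may still dominate. A diphtheria toxin A cassette outside one arm removes many of them.
- The late-replicating site may silence the marker, killing correct clones. Use the lowest fully lethal drug dose and a strong promoter. Make the marker removable, because it can alter origin activity and timing.
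- The arms may contain repeats or mismatches. Check them and amplify replacements from your own line.
- Junction PCR may miss real positives. Validate both reactions on a known positive, especially if one end fails more often.

Junction PCR on the pooled cells quickly shows which conditions are worth cloning. Confirm single-copy integration in the final clones. For a series of cassettes, target a recombinase landing pad once and exchange inserts into it.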